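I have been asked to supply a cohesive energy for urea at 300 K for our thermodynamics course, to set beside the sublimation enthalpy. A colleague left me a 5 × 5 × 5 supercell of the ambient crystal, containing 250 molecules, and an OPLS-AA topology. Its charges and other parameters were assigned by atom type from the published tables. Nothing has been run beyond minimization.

Is there any reason to distrust this topology? Urea is prone to collapse into an amorphous solid when its "OPLS-AA" comes from LigParGen, which calculates much stronger charges for the molecule. These charges came from the tables, and that model keeps the experimental packing. There is nothing to replace and no need for a second model as a control. I'll do the ordinary calculation.

1. I'll bring the minimized supercell to 300 K and equilibrate it at 1 bar, with periodic boundaries and each axis scaled independently. I'll use particle-mesh Ewald electrostatics and keep the cutoff below half the shortest box length.
2. I'll collect 10 ns, leaving out any initial drift from the averages. As with any crystal run, I'll look over the frames and cell lengths to confirm order. The two equivalent axes should fluctuate around a common value. A somewhat high density is normal for this model.
3. I'll average the crystal's potential energy, estimating the uncertainty from block averages.
4. I'll simulate one molecule in vacuum at 300 K with the same topology and bond constraints, using a stochastic thermostat and no barostat, and average its potential energy too.
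5. I'll calculate the cohesive energy as E(crystal)/250 − E(isolated molecule). It should be negative. For its uncertainty, I'll divide the crystal's error by 250 and combine that in quadrature with the isolated molecule's error.
6. I'll compare the magnitude with the experimental sublimation enthalpy, roughly 90–100 kJ/mol. Adding RT, about 2.5 kJ/mol, to the magnitude converts it to an approximate enthalpy.

The handout will give the value, its uncertainty, the temperature and the parameter source, so that the class can repeat the calculation.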